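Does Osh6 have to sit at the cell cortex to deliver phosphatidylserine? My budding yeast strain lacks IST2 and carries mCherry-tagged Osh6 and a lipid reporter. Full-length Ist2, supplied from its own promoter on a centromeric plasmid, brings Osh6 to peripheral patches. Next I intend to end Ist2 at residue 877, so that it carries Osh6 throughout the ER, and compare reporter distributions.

Build a different carrier by grafting Ist2 residues 704–761, with a spacer, onto a well-behaved ER protein. The reporter reflects both where Osh6 sits and how much functional carrier exists. Ist2's disordered tail seems to need both ends anchored: tagged Ist2[1–877] mislocalizes and appears to aggregate even from its native promoter, and a substitute plasma membrane anchor rescues it. Truncation thus changes both quantities, so a transport defect cannot be assigned to location. The graft is untested and other labs' results are mixed, so image both designs against full-length Ist2 and an ER marker first.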